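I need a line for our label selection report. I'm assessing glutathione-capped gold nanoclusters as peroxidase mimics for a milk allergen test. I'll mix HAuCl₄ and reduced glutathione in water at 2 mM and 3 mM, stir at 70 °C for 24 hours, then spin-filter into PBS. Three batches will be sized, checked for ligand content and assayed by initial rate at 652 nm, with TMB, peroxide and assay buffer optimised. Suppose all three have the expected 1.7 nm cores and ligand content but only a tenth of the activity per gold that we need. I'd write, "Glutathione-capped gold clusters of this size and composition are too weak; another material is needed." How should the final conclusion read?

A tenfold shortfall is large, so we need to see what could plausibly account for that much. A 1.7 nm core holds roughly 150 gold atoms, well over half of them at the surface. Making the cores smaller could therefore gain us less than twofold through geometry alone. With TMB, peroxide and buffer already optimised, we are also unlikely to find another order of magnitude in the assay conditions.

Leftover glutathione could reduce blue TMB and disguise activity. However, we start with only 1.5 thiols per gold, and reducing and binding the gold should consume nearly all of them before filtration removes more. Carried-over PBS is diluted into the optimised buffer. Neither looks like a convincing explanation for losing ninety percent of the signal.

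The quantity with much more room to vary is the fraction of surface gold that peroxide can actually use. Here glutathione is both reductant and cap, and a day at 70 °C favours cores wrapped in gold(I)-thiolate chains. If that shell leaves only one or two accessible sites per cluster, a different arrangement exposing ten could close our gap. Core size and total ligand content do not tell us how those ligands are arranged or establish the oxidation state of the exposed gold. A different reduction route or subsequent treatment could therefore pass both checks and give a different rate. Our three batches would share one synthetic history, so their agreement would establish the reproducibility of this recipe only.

As HAuCl₄ dissolves and reacts with glutathione, it releases protons into unbuffered water, so our shell assembles at around pH 2. Would it assemble the same way in base? There the thiol becomes thiolate and hydroxide competes for gold, so we have no reason to assume so, and none of our batches explores it.

That is as far as principles take us. The useful direction had to be found by trial: adding NaOH to about pH 10 before heating generally gives clusters at least ten times as active, with little change in size or ligand content. Support for this is still slim, and we cannot say that exposed sites are the explanation. It also concerns growth only, as the TMB reaction still needs acid.

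I'd write, "Clusters grown at the unadjusted pH of about 2 reached a tenth of our target. The material stays in contention and will be remade at pH 10, which is likely to supply the missing activity." Against the risk of a smaller improvement, we should run an acid-grown control at equal gold.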